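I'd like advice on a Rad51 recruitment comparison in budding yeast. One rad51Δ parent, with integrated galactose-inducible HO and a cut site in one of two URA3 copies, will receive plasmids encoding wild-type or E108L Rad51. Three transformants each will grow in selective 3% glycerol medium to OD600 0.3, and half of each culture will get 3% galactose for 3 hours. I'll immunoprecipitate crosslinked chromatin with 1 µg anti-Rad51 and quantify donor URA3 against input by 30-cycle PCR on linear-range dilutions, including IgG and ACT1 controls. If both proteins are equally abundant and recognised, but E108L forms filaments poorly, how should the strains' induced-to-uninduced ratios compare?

Wild type should give the higher induced-to-uninduced ratio, clearly above 1, while E108L should lie closer to 1. How close depends on how much filament it can still form.

Glycerol does not repress the GAL promoter, so galactose induces HO promptly. Three hours allows cutting, resection, Rad51 loading and pairing with the intact URA3 copy. Donor enrichment depends on a filament finding that sequence, so poor assembly should reduce it even when the protein is equally abundant and equally well recognised.

Thirty cycles of endpoint PCR could compress the difference if the reactions saturated, but your linear-range dilutions take care of that. Input normalisation corrects for the amount of chromatin, and the uninduced halves supply each transformant's baseline. IgG should remain low, and ACT1 should show little change with galactose.

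Calculate donor IP/input for each half, divide induced by uninduced, and compare the three ratios per strain. A lower E108L ratio would indicate reduced break-dependent association with the donor, as expected from its filament defect.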